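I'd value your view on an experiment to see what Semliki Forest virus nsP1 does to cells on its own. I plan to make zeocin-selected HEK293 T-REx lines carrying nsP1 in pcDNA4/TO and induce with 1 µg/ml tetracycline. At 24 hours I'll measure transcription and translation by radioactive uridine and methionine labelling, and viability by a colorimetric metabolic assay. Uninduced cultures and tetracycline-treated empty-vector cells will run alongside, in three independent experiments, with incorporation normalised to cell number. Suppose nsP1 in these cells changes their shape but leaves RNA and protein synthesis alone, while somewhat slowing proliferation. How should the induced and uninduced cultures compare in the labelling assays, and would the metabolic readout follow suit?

The labelling results are expressed per cell, whereas a colorimetric metabolic assay reports total reducing activity per well. The size of any difference between them depends on how far cell numbers diverge in 24 hours. With a doubling time of roughly 24 hours, uninduced cultures would double. If nsP1 lengthened this to 30 to 36 hours, induced cultures would grow about 1.6 to 1.75 times, ending roughly 13 to 20% lower. Since the protein takes several hours to accumulate, the actual gap would probably be nearer 10 to 15%.

Saturation could conceal a gap that small. Cultures seeded above about half confluence would approach crowding by the endpoint, and prolonged colour development could flatten the signal. Seeding at roughly a quarter confluence and reading within the linear range avoids both. Tracer exhaustion is unlikely during an ordinary pulse of 30 to 60 minutes, and would require a much longer or denser incubation to mask a real change.

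Altered shape might also loosen these weakly adherent cells, so that washing removes more from induced wells. A selective loss of 10 to 20% would rival the growth effect, but counting cells after equivalent washes corrects the labelling, and a soluble dye added without washing avoids the problem in the metabolic assay. Tetracycline at about 2 µM should have little effect over one day, and the empty-vector cells cover it.

Induced and uninduced cultures should therefore show essentially the same uridine and methionine incorporation per cell. The metabolic signal per well should be modestly lower after induction, roughly 80 to 95% of control, and a difference at the small end may be lost in assay scatter. It should return to about the control value when divided by cell number. Such a dip would reflect fewer cells and would not by itself indicate death or a shutdown of synthesis.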